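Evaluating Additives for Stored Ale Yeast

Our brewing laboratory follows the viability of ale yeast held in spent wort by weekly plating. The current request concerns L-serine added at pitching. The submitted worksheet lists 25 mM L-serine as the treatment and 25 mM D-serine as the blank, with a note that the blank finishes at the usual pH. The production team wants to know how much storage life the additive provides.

The blank contains 25 mM D-serine, enough to be a treatment itself. In laboratory yeast, D-serine is ineffective at 5 mM but prolongs survival at 10–30 mM, less strongly than L-serine. Evidence is limited to one strain in synthetic medium, so wort needs its own check.

1. Include plain wort, because an active blank makes the additive look weaker.
2. Run replicate vessels of each isomer at 5, 10, 25 and 30 mM to locate the threshold. Add osmolarity-matched vessels to assess osmotic effects.
3. Report mean survival with L minus that in plain wort, since this is the total gain. At every dose, also report D minus plain wort for the blank's activity and L minus D for stereospecificity, all with confidence intervals.
4. Judge the blank by survival. D-serine can protect cells without replacing the nutrient and, at 10 mM, without changing pH.
5. Before naming a mechanism, test pathway mutants at each dose against their own unsupplemented cultures, because high doses can conceal a dependence seen at low ones.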